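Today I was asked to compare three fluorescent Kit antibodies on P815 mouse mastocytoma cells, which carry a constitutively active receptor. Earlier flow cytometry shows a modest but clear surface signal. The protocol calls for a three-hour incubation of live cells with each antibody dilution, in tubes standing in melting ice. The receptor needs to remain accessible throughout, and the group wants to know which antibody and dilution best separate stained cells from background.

Three hours with mutant Kit makes me ask whether I need to stop internalisation. At 37 °C I would, and a clathrin inhibitor alone could make matters worse by diverting Kit into raft uptake and degradation. I would then use 50 µM Pitstop 2 plus 1 µg/mL filipin and verify both surface staining and the mature band. Since labs do not all see the same thing, I would also test that against vehicle and each single drug.

These tubes sit on ice, though. At that temperature both uptake routes are effectively stopped, so the receptor on the surface will stay there. The ordinary binding protocol is right, and I will use it without inhibitors.

1. I will count the cells, check viability, and chill the buffer and centrifuge.
2. I will wash the cells in cold PBS with 1% BSA, block Fc receptors and put equal numbers in each tube.
3. I will add a chilled twofold dilution series of each antibody, keeping unstained and isotype controls alongside.
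4. The tubes will stay on ice in the dark for three hours, with occasional gentle mixing.
5. I will wash twice in cold buffer, add a viability dye and keep the samples cold until they are acquired.
6. I will gate on live single cells and record median fluorescence, holding the instrument settings constant.
7. For each dilution, I will subtract the negative control's median from the stained median and divide by twice the negative control's standard deviation.

I will recommend the antibody with the best stain index, at the lowest concentration that comes close to its maximum. If the antibodies carry different fluorophores, I will note that the ranking reflects dye brightness as well as binding.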